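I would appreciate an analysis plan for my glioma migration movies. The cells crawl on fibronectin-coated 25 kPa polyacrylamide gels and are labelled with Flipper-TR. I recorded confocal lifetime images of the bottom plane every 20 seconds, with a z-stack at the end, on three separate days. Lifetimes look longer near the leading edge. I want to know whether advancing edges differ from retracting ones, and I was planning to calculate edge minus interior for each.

Your edge-minus-interior comparison is reasonable. It becomes misleading on glass or PDMS, where adhered membrane reads about 0.25 ns below free membrane and the mixture at the outline creates a 1–2 µm rim unrelated to actin. Your cells are on 25 kPa polyacrylamide. That top-bottom difference is not evident on these gels between 0.1 and 50 kPa, so you have no reason to discard the outer pixels or subtract a rim baseline. Stiffer gels can still support real gradients along the membrane.

1. Segment the basal plasma membrane in each frame, leaving out bright internal vesicles and frames in which the gel surface drifted out of focus.
2. Track the outline. Label sectors as advancing above +0.2 µm/min, retracting below −0.2 µm/min and quiet otherwise.
3. Draw an edge band of fixed width, such as 1 µm, and an interior region at least 10 µm from the outline where the cell is large enough. A closer reference may lie on the gradient you want to measure.
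4. Pool enough photons in each region for a stable fit, and use the same decay model throughout.
5. Calculate τ_edge − τ_interior for each class. Keep the absolute lifetimes too, and plot lifetime against distance to show how far any rise extends.
6. Average within each cell, then compare advancing and retracting sectors as pairs. Show the three days separately, since pixels and frames are not independent replicates.

A larger value at advancing edges is consistent with higher tension there. If you want to attribute it to branched actin, test whether 85 µM CK-666 weakens it. The evidence on gels covers few cell types, but your existing stacks let you confirm that upper and lower membranes read alike.

Give the result in nanoseconds. Lipid composition also influences lifetime, so tension units would require a calibration in this glioma line.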